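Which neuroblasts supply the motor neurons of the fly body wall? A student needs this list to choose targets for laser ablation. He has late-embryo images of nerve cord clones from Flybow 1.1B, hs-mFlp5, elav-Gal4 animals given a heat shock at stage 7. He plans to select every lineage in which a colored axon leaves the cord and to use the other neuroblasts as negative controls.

**1. Why might his negative controls include motor lineages?**

The color change appears to occur after a neuroblast delaminates, rather than in its neuroectodermal ancestor. A stage 7 shock seldom marks late arrivals such as NB2-4, so their motor axons could go unseen.

**2. How should he gather a better list?**

He should raise two sets from one-hour lays at 25°C, shocking one at stages 5–8 (2.5–3.5 hours old) and the other at stage 11 (6–7 hours old). A starting dose is 28 minutes at 37°C. The first set supplies early lineages and the second supplies late ones. These windows are not proven optimal, so he should track recoveries in each and aim further shocks at the delamination of underrepresented neuroblasts.

**3. Can he exclude a recovered lineage that shows no motor axon?**

He cannot. Switching often follows the first division, leaving out first-born motor neurons such as aCC in NB1-1 and RP2 in NB4-2. Before excluding a lineage, he should consult dye-labeled references or trace it from one neuroectodermal cell with DiI.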